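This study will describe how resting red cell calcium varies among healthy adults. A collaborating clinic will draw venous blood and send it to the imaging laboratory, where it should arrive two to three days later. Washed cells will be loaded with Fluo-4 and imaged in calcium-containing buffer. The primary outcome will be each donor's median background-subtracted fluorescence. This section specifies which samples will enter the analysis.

We will use whole blood shipped in citrate-phosphate-dextrose-adenine (CPDA) at 4°C and imaged within 72 hours. Room-temperature heparin or EDTA raises the resting signal within three days, which would inflate our outcome. How much of that rise is calcium, as opposed to changed dye behavior, is unsettled.

Because results differ between laboratories, we will first compare stored blood with fresh draws from the same donors in one session. Enrollment will begin once our handling gives near-fresh hemolysis and a signal difference, scatter included, well below the donor variation of interest.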